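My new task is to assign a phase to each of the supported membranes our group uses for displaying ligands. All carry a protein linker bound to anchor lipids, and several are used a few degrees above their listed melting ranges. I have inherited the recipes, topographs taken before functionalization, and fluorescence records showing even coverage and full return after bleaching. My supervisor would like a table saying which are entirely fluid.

These records arise when a microscope blurs together everything within a few hundred nanometres and unbleached protein wanders in along any open route. A membrane dotted with tiny gel patches could produce them just as a pure liquid would. Meanwhile, the topographs and melting ranges describe lipid without linker, and near the transition, attaching protein may itself create such patches.

So what I most need is atomic force microscopy on either side of the coupling step. I'll stay at working temperature, capture fields around 3 µm across, incubate with the experimental protein dose for an hour, and look again.

Then I'll extract diffusion coefficients from short circular bleaches, using 0.224 times radius squared over half-time. Neighbouring compositions and a thoroughly melted reference, otherwise prepared and measured identically, will define my plateau. Anything consistently slower despite recovering fully probably contains obstacles.

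Support for this effect is narrow, resting on neutravidin with one lipid pair, so I'll see whether any patches melt and return with temperature. Until then, the borderline rows will read "connected fluid, gel nanodomains not excluded."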